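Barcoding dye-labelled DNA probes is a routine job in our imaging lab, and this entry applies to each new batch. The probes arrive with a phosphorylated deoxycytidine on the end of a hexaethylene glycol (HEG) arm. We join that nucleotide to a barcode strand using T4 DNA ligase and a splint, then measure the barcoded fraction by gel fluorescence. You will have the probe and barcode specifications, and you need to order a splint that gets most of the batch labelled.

1. Place two unpaired thymidines opposite the arm, because two bases match HEG's typical span of about 19 Å.
2. If the layout demands a longer spacer, keep it all thymidine and preferably within six bases. Excess length must loop out for the ends to meet.
3. Do not substitute adenines to imitate a helix. Their stacking probably holds the junction beyond reach, and six adenines can give tens of times less product than six thymidines.
4. Check neighboring lengths on a gel for each new probe design, because these rules come from one model junction.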